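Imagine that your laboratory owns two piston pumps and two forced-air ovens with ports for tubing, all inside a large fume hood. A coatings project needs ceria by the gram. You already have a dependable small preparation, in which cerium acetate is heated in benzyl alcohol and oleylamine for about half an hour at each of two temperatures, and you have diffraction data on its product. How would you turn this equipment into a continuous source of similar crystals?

Most of you would pump the solution through the ovens, and the tube would clog. Some would break it into droplets with water, then pressurize the line to stop the water boiling. Keep the water, but let it boil. The organic droplets remain liquid and go on reacting, while the steam appears to drive them along and clear the channel. So begin with no restriction on the outlet.

First, make up 0.05 M dried cerium acetate in benzyl alcohol and oleylamine, seven to three by volume. Deliver it at 2 mL/min to a tee outside the ovens, where it meets water at 1.5 mL/min. Using fluoropolymer tubing of 1 mm bore, put 3 m in the first oven at 120 °C, 3 m in the second at 180 °C, and 3 m outside to cool. You need not reproduce the half-hour holds. Fix the end in a vented receiver behind a shield. You will find yellow particles in the lower phase, beneath an emulsion. Wash them with ethanol and cyclohexane.

How long were they heated? Tube volume over total flow, πr²L/Q, says about forty seconds per zone, but steam makes that figure unreliable. Time a tracer, and let yield guide any change in length.

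Next, multiply concentration by precursor flow by 172 g/mol. Your ceiling is about 17 mg of ceria per minute. Before comparing, use thermogravimetry to subtract the water, ligand and carbonate, roughly a fifth of the powder. Weigh timed fractions to see whether production is steady.

Finally, compare line broadening and electron micrographs with a batch control. Expect separate, uniform single crystals, similarly shaped but around twice as large, at something like twenty times the rate of a small batch.

Remember that this rests on one chemistry at modest scale, and pressure swings and long-term fouling are uncharacterized. Do not assume it extends to moisture-sensitive precursors, volatile or water-miscible solvents, or reactions needing exact timing.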